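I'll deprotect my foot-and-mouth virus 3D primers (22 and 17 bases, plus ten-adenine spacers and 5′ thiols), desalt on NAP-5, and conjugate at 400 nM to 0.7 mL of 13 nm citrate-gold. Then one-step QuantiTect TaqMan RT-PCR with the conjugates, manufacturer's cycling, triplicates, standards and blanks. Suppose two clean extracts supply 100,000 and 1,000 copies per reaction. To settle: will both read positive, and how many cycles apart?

Both extracts should read positive, with the 100,000-copy reactions crossing threshold about 6.6 to 7 cycles before the 1,000-copy ones. Blanks should stay flat.

A hundredfold difference takes 6.64 doublings to make up, or about 7.2 cycles at 90% efficiency. Even 1,000 copies is well above the tens of copies at which a TaqMan assay typically starts losing replicates, so the triplicates should agree closely.

Could the buffer salts and repeated heating aggregate the gold? Bare citrate-gold would clump in PCR buffer, but attached DNA provides a charged, bulky coat that makes it much more tolerant. To change the answer, aggregation would have to remove most of the usable primer or obscure the fluorescence. Heating does release some thiolated strands, but these still prime in solution, and the signal comes from a separate, soluble probe. Both extracts also share the same mix, so a modest loss of efficiency would delay both while barely widening the gap.

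Read copy numbers against standards run with the same conjugates, expecting roughly 3.3 to 3.6 cycles per tenfold dilution.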